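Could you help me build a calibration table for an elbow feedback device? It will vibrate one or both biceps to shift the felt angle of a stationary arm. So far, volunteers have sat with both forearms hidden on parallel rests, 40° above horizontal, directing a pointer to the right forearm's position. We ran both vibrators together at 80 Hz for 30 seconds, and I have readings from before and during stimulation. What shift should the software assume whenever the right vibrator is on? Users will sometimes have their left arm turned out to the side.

Your table needs entries for the left arm's posture and stimulation as well. With parallel forearms, vibrating both biceps gives about 2–3° less apparent extension than vibrating the right alone, probably because the brain partly compares the arms. Your current mean could therefore be about a fifth too low for right-only use. Turning the left arm outward largely removes its influence.

1. Measure four conditions in each volunteer. Always vibrate the right biceps, with the left vibrator on or off and the left forearm parallel or rotated outward 90°, still at 40° elevation. Randomise at least three repeats of each.

2. Begin each trial with both arms' flexors contracting for three seconds at 30–50% effort, at the test angle, to standardise spindle history.

3. Take a baseline, apply 80 Hz at about 1 mm for 30 seconds, and take another reading with vibration running. Rest until the baseline recovers, since much of the illusion can linger half a minute later.

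4. Subtract the vibrated angle from baseline. The four condition means, with their uncertainties, become your table entries.

5. For each person and posture, subtract the two-arm illusion from the one-arm illusion. Test the posture-by-vibration interaction with a repeated-measures analysis. Recruit enough people to detect 2°, given pilot variability in those paired differences.

6. Have volunteers judge the vibrated left arm in both postures. Similar illusions suggest that turning it has not merely weakened the stimulus.

7. As a cross-check, vibrate both parallel arms and take a reading, then stop or continue the left vibrator for 30 seconds and read again. Stopping should give roughly 3° more extension than continuing, which controls for drift.

Use your measured values in the software. My figures rest on sparse evidence from young men's right arms, and may not transfer to brief pulses or visible or moving arms. Measure intermediate postures directly, because the alignment needed is unknown.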